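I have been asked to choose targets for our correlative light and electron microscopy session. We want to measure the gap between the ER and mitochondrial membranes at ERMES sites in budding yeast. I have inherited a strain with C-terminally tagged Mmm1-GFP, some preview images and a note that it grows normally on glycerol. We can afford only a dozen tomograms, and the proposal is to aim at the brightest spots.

Each tomogram will depend on the identity of a single spot, so I need to settle the reporter first. Something like a quarter of cells with this kind of Mmm1 fusion contain foci that are off mitochondria and have no detectable ERMES partners. An extra spot in those cells barely moves an average, but I could spend a whole tomogram on it. Growth on glycerol tells me only that the cells can respire. Nor has brightness been shown to identify the real contacts.

I will ask for Mdm12 tagged at its C terminus at the native locus, plus a matrix marker. Then I will take stacks with 0.2–0.3 µm steps and choose spots that border mitochondria within a slice.

If I have to keep Mmm1, I will still add the marker, verify every target and try to include a second subunit. I will also log the proportions of rejected spots and affected cells, since that rough frequency rests on limited evidence from W303. Even an accepted spot does not prove that the membranes are bridged.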